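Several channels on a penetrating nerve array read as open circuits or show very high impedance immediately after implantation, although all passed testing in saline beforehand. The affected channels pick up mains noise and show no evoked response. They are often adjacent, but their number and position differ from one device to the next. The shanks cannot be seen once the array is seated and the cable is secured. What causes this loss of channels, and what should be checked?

The likeliest cause is that shanks or their traces fracture during insertion or while the cable is secured. Neighboring shanks share the same bending load when an array enters tilted or is dragged sideways. Next come cracked bonds or cable traces and a poorly seated connector, followed by intact sites sitting in air outside the curved nerve.

Start by reseating the connector, swapping the headstage and flooding the site with saline. Recovery with saline indicates poor contact, so clear any bubbles and check the seating depth. Then map the remaining failures. Clustering on the array suggests shank damage, whereas clustering in cable or pin order suggests the interconnect, especially if readings flicker with gentle cable movement.

On the next implant, measure impedance at 1 kHz after mounting, after insertion, after securing the cable and after closure. Losses at insertion call for squarer alignment, better nerve support and, if necessary, opening the epineurium or using shorter shanks. If slender shanks bow in a trial on excised nerve, the tips may be skating or the nerve rolling, so size them for a free tip, which gives about one eighth of the usual pinned-tip buckling load. Later losses call for a slack loop, with the cable anchored so that it cannot twist the array.

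Finally, inspect and retest a failed device in saline. Dissect it free with the nerve attached and remove the tissue gently, since pulling it out can cause new breaks. Intact shanks that still read open point to traces or bonds.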